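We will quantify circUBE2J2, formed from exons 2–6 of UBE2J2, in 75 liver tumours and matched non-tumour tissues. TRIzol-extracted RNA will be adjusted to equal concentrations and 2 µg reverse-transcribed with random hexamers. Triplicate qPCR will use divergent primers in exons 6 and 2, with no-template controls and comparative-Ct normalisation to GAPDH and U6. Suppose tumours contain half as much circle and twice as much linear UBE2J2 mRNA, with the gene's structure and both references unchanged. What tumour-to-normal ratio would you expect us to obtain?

Let's draw the primers pointing outwards from exons 6 and 2. They face each other only across the back-splice junction. TRIzol can carry over genomic DNA, and random hexamers copy linear RNA too, but neither template gives exponential amplification in this orientation when the gene is unrearranged.

Reverse transcriptase could fabricate a junction by switching templates, which our no-template controls would miss. If that background tracked linear mRNA, it would have to supply a third of the normal-tissue signal to erase the decrease. Even 1% would only move the ratio to about 0.52, and rare switching events are unlikely to contribute much more unless the circle is extremely scarce.

The enzyme might also copy around the circle repeatedly, but we have the same circle in both tissues, so that factor cancels. Equal RNA input and unchanged GAPDH and U6 leave us with a stable denominator.

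We therefore expect a tumour-to-normal ratio of about 0.5, with the circle amplifying roughly one cycle later in tumours after normalisation. The doubled linear mRNA should not appreciably affect it.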